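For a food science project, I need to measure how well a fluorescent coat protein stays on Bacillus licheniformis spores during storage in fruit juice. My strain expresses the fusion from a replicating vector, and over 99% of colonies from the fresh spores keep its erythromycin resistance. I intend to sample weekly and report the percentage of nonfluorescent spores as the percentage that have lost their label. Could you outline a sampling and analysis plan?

Build a strain with one chromosomal copy of the fusion, and count its labeled spores before storage begins. Your present plan assumes that every spore starts out fluorescent. With a plasmid, a considerable portion may be dark from the outset despite keeping the resistance gene, because inheriting a marker does not guarantee a finished protein on the surface. You would blame the juice for those spores.

Use a neutral locus and retain the gene's own promoter and ribosome binding site. Integration usually gives a weaker signal on a larger share of spores, roughly 90% or more. That guidance derives from exosporium fusions in a different species, so your starting count is the necessary check.

On day zero and each week, wash samples into the same neutral buffer. Locate a few hundred spores by brightfield, then judge their fluorescence against similarly treated untagged spores. Compute p = fluorescent / n for the n examined, with standard error sqrt(p(1 − p)/n). Report the fraction losing detectable signal as 1 − p(week)/p(day zero), using independent spore batches as replicates.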